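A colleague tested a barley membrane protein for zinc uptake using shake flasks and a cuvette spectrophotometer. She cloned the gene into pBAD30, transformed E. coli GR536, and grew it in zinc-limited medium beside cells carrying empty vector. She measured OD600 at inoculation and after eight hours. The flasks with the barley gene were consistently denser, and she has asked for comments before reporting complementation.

Her only reference is empty pBAD30 in GR536, a host carrying prophage ϕ80. The intact vector promotes lysis, and disrupting its cloning site reduces it, so even an irrelevant insert can produce a denser flask. Replicates repeat this effect, and an eight-hour reading cannot distinguish slow growth from lysis followed by regrowth.

She should add flasks of plasmid-free host and of cells carrying an inactive version of the gene, then run everything with and without ample zinc. She needs readings about every six minutes, plotted on a linear axis, to catch stalls or dips below OD600 0.25. A dip that persists with ample zinc points away from starvation. Around any stall, she should count viable cells and spot tenfold dilutions of cleared supernatant on sensitive and ΔfhuA lawns. Plaques on the sensitive lawn alone support ϕ80.

If only the empty vector falters, the rescue is probably an artefact. She can report complementation if the barley gene, specifically under zinc limitation, outgrows an inactive-insert control that itself tracks the plasmid-free host.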